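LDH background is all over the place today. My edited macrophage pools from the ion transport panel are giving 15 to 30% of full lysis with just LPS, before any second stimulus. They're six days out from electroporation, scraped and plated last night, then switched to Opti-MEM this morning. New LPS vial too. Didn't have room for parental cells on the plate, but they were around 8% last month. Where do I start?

Start with cell handling. My best bet is that scraping cells still recovering from electroporation left a variable number damaged, and the switch to Opti-MEM pushed them further. The new LPS is next, with a real effect of the edits third. Last month's 8% is too different a comparison to settle it.

If you still have the plate, look for floaters and uneven density, and compare the raw full-lysis readings. Each pool needs its own maximum, since different cell numbers will skew the percentages. Subtract a matching Opti-MEM blank, pop any bubbles, and reassay leftover supernatant after five minutes at 300 to 500 g to remove carried-over cells. If you have wells without LPS and they are equally high, the vial is off the hook.

Then run one small plate with parental cells, a non-targeting electroporated control if you have one, and your best and worst pools. Compare no LPS, old LPS (or a borrowed, trusted aliquot) and new LPS, each in Opti-MEM and complete medium, in triplicate. Give each medium its own blank, because serum contains LDH.

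High background in all electroporated cells without LPS means they need longer to recover, while high parental background too implicates scraping. If it only happens in Opti-MEM, prime in complete medium and switch just before the second stimulus, or keep 1 to 2% serum. If it follows the new vial, check the dilution and grade, then titrate ultrapure LPS from 10 to 100 ng/mL. If the same pools stay high while controls settle, confirm with a second guide, since disrupting ion transport can make cells fragile.

For the real repeat, wait until day ten to fourteen, rechecking that the knockout has held. Lift gently with cold PBS containing 2 to 5 mM EDTA, plate at over 90% viability, and wash once before priming to clear overnight LDH. Aim for background under about 10%, and keep control wells on every plate, even if that splits the panel.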